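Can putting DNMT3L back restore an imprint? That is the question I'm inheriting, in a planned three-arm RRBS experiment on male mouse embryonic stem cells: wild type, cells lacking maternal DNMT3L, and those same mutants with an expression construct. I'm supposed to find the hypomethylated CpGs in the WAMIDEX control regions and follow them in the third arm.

My starting set has to capture the loss. In these mutants, the listed intervals miss about half to nearly all hits at Zac1 and Grb10, which could leave me little to follow.

I'll compare wild type with untreated mutants at individual CpGs genome-wide, then examine the gaps and flanks. Adjoining hits that fall from about 50% to very low methylation belong in my set, so I'll merge or extend the intervals around them and note each edit. I'll measure restoration over those revised intervals, identical in all three arms.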